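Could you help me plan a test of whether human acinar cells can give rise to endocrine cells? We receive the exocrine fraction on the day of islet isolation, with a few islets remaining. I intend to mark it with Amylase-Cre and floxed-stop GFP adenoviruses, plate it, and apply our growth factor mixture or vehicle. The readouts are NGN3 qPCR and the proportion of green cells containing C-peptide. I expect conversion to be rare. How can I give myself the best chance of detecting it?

Your chance of seeing rare conversion depends on how many acinar cells you label, so the most useful step is to transduce overnight at 4°C. During an ordinary 37°C exposure, the cells are already losing the Amylase promoter activity that Cre requires. Chilling postpones that loss without preventing adenoviral transduction. Hope for up to roughly three labelled cells in ten.

1. Start the day the tissue comes. Give it two PBS washes with five minutes of settling each, leaving the clusters whole.
2. Take it up in cold, serum-free Advanced RPMI containing antibiotics. Add each adenovirus at MOI 100, calculating its volume as 100 times the cell count divided by the infectious titre.
3. Refrigerate until the next day. A brief cold exposure will not reliably help.
4. Wash away unbound vector. Plate in medium containing 5% fetal bovine serum, at around 10 mL per 100 µL of settled cells, and culture at 37°C with changes every two days.
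5. Confirm early that the label is confined to acinar cells, because amylase will decline once they are warm. Measure GFP-positive cells per nucleus at about five warm days.
6. Apply factors or vehicle to wells from the same labelled pool. For each donor, divide cells positive for both GFP and C-peptide by all GFP-positive cells.

Give every treatment and control in that comparison identical cold exposure. Several cold days can raise NGN3 transcripts severalfold and damage residual islets, so unequal storage could mimic a treatment effect.

Include reporter-only wells, since a leaky reporter in a surviving beta cell would resemble conversion. Add constitutive GFP virus to separate wells to check delivery. Support for cold labelling is still narrow, so use part of your first preparation to verify that it beats a warm overnight exposure.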